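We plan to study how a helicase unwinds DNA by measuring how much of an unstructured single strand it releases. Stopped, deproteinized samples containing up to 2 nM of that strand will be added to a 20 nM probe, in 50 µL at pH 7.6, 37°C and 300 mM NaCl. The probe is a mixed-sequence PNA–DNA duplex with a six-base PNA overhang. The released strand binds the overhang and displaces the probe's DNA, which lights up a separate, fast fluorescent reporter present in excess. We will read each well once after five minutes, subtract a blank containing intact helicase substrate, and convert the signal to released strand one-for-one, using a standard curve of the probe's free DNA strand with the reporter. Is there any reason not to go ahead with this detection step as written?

What must be true for the one-for-one conversion to hold? Essentially every released strand must displace a probe strand within five minutes. Your standard curve starts with the probe's DNA already free, so it cannot reveal an incomplete displacement.

Could the probe run out, or the reporter lag? The probe is in at least 20/2 = 10-fold excess, and the reporter is fast and abundant. The strand is unstructured, the helicase has been removed, and the blank covers background from intact substrate and probe leakage. None of these worries me much.

How fast must displacement be? Reaching 95% takes about three time constants, so the rate constant must be at least 3/(20 × 10⁻⁹ M × 300 s) = 5 × 10⁵ M⁻¹ s⁻¹. A good six-base toehold can manage that in an all-DNA system, which makes five minutes look reasonable.

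Can I carry that figure over to PNA? Not safely. Tighter binding to the PNA overhang should help capture, and exchanging one DNA for another costs little energy overall. However, the rate also depends on how easily the branch point starts and moves. The outgoing DNA must peel away from unusually stable PNA–DNA pairs, which could slow each step. Nor can I count on 300 mM salt to rescue it, since its usual benefit comes from screening two charged backbones, and PNA is neutral.

Would a modest slowdown matter? At 10⁵ M⁻¹ s⁻¹, the exponent is 10⁵ × 20 × 10⁻⁹ × 300 = 0.6, and recovery is 1 − exp(−0.6), or 45%. With probe in excess, the signal would still be nearly proportional to released strand, so the data could look excellent while understating unwinding.

I would therefore not go ahead with the conversion as written. I think incomplete displacement at five minutes is more likely than not, although I cannot know the rate for your sequence. Build the standard curve from known amounts of the released strand itself, in stopped-sample buffer, through the complete probe and reporter with identical timing. Before using real samples, follow one 2 nM standard to its plateau and move the read there if practical.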